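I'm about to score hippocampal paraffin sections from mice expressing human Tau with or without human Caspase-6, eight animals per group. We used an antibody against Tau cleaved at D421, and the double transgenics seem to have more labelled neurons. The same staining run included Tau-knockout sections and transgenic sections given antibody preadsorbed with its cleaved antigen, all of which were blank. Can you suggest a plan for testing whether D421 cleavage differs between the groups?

The usual approach is to count stained neurons, and its weakness is that a cleavage-site antibody may bind something else in fixed tissue. That happens with the D13 antibody Tau-C6g, which labels paraffin mouse brain lacking its epitope and is better used on denaturing blots with a digested Tau standard. Your antibody, however, leaves knockout brain blank under your own conditions, and preadsorption removes its signal. Go ahead and score the slides.

Have a colleague code them, then choose sections at matched anatomical levels. Image them with identical settings and fix one positivity threshold before decoding. Outline the same hippocampal subfields in each section and divide the number of labelled neurons by the outlined area.

Average the sections to obtain one value per mouse, since the animal is your experimental unit. Compare the groups with Welch's t-test if the values are reasonably symmetric, and plot every animal alongside the difference and its confidence interval. Show the control sections in the figure, and state your conclusion for D421 alone.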